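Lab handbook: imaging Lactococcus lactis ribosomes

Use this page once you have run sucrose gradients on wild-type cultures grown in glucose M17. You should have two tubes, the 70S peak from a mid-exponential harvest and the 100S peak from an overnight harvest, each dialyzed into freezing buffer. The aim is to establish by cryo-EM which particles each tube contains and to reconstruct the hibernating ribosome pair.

The customary approach treats the 70S tube as monomers only, which can discard many real dimers. Long hibernation promoting factor (HPF) is dimeric, and a ribosome carrying it probably catches a vacant partner after fractionation.

1. Screen both tubes after dialysis, because their grids may look equally rich in pairs.
2. Take any dimer-free control from a strain missing HPF or its dimerization domain, since wild-type 70S cannot be assumed blank.
3. Tally dimers (D) and monomers (M) by hand. Use 2D/(2D+M), as each dimer holds two ribosomes. This describes only the grid.
4. Compare automated picks with your annotations, and pick manually if they fail. A dimer's sparse center misleads pickers.
5. Require a recurring 30S–30S contact to exclude accidental neighbors, allowing several conformations.
6. Classify both sets together with source labels, and pool them if they intermix, to gain particles.
7. Refine under a soft mask on one subunit, because the partners move.

The mechanism is inferred and the evidence is narrow. To check your preparation, rerun dialyzed 70S on a gradient and look for a new 100S peak.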